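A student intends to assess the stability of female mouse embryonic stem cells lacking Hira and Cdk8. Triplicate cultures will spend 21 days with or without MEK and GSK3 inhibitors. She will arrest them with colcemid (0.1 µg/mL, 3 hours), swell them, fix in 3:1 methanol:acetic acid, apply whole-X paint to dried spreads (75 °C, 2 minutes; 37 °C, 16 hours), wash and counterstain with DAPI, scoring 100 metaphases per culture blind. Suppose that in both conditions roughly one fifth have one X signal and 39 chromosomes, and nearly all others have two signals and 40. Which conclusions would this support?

Whole-X paint identifies each X chromosome in a metaphase spread, while DAPI allows an independent count of all the chromosomes. A normal female mouse cell has 40, including two Xs, and a cell that has lost one X has 39 with a single painted chromosome.

Having both counts makes an artefact unlikely. Failed hybridisation would give one signal in a spread that still had 40 chromosomes. Chromosomes can also scatter during spreading, but only two of the 40 are Xs, so random loss would produce about 19 spreads missing an autosome for every one missing an X. Here, nearly all the remaining spreads are complete, so the single-signal cells are real XO cells.

The result supports the conclusion that about 20% of dividing cells in these cultures are 39,XO at day 21, with little other numerical abnormality. It also shows no detectable effect of MEK and GSK3 inhibition on that fraction. With 300 metaphases per condition, the 95% uncertainty on the difference is roughly six percentage points from counting alone, so a large effect is unlikely, although a small one could be missed.

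She can describe the line as an XX/XO mosaic to a similar degree in both media. Whether the XO cells arose during these three weeks, or because Hira and Cdk8 are absent, are separate questions that would need a day-zero count and a matched parental line.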